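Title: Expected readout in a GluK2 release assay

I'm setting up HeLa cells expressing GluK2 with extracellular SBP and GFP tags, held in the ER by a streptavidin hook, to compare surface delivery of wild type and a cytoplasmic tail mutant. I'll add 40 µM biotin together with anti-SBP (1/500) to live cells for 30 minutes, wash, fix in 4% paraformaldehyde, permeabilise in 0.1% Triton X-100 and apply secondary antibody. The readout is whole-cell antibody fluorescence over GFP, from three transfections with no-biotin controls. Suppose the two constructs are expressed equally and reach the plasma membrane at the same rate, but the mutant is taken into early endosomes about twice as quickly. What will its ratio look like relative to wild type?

The antibody is present throughout the 30 minutes of release, so it can bind receptors as they reach the surface. A labelled receptor that is then endocytosed carries its antibody inside. Because you permeabilise before adding the secondary, you detect both that internal antibody and whatever remains on the surface. The numerator therefore reports cumulative surface arrival, which is the same for both constructs, and equal expression gives the same GFP denominator.

Faster uptake could lower the signal if receptors left before antibody could bind, or if the antibody were degraded. However, surface residence on the scale of minutes should allow labelling of both, and much of the half hour is spent passing through the ER and Golgi, leaving little time for lysosomal breakdown. Early endosomes will largely retain the antibody.

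The mutant may show more intracellular puncta and a fainter cell outline, but its whole-cell antibody-to-GFP ratio should be about the same as wild type, with both above the no-biotin controls.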